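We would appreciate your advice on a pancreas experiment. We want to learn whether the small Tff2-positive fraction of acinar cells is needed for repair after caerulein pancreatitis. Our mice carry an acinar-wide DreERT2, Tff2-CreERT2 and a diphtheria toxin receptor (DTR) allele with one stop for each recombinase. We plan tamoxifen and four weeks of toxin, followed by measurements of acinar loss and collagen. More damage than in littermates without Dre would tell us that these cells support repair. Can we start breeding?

That comparison could credit these cells with a repair function they do not have. Dre leaves most acinar cells behind a single stop. Any read-through could let repeated toxin injure the gland independently of Tff2, while your Dre-negative controls would be spared. The artifact would look just like your predicted result.

I would revise the plan this way.

1. Make acinar DreERT2;DTR littermates without Tff2-CreERT2 your main control. Add Tff2-CreERT2;DTR mice and double-driver mice without DTR if affordable. Otherwise, report the unmatched Cre allele.
2. Treat everyone with identical tamoxifen, toxin and caerulein. The background damage needs both tamoxifen and toxin to appear.
3. Start with a pilot in the main control genotype, giving tamoxifen but no caerulein, with or without the full toxin course. Measure cell death and collagen even if no reporter is visible. This concern comes from limited liver observations, and its mechanism is unproven.
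4. Use the shortest course that clears the target, and revalidate before exceeding four weeks. If background damage nears your expected effect, choose another ablation system.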